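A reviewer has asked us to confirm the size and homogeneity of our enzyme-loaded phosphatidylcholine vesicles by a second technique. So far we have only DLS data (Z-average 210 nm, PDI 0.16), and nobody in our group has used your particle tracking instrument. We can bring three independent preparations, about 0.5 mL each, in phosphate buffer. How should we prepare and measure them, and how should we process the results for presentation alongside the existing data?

Nanoparticle tracking analysis (NTA) suits these vesicles, and 0.5 mL each is ample. Bring them undiluted and chilled, never frozen, with their lipid concentrations and 50 mL of the same buffer filtered at 0.1 µm. Leave the vesicles unfiltered, since filtering removes the aggregates the reviewer is asking about. Allow half a day.

- Check size standard beads and a buffer blank. If unencapsulated enzyme remains, run enzyme alone too, as its aggregates can be counted.
- Dilute just before measuring, starting near 0.1 µg/mL lipid and adjusting to 20 to 100 particles per frame.
- Record five 60-second videos per preparation at 25 °C, aiming for several thousand tracks. Keep camera and detection settings fixed, and flush between samples.
- Repeat DLS that day, so ageing cannot explain a difference.

Pool the videos within each preparation and use iterative maximum likelihood sizing to limit broadening from short tracks. Report the mean, mode, D10, D50, D90 and span, (D90 − D10)/D50, as mean ± SD with n = 3. Add each distribution's relative variance, (SD/mean)², for comparison with PDI. Keep NTA number weighted, since converting to intensity can suppress both tails and overstate homogeneity. Plot the three number distributions beside the DLS intensity distributions, stating the dilution, software, settings and track length correction.

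Expect an NTA mean near or somewhat below 210 nm, because DLS emphasises larger particles. A single reproducible peak, with a relative variance near your PDI of 0.16, would support describing the vesicles as a unimodal, moderately narrow population. If the reviewer also means shape or lamellarity, add cryo-TEM.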